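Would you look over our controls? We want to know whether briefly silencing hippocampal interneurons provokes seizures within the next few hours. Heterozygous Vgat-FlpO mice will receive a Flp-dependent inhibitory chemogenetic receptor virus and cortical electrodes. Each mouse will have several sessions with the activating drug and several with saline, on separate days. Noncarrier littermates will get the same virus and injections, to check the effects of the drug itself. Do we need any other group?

Your groups are sufficient. Extra controls matter in this line when someone ablates interneurons and attributes later epilepsy to their loss. In an affected colony, something like half the carriers seize after the surgery alone, so that experiment needs a prior recording and unablated carriers.

In your experiment, every carrier also has saline sessions. Whatever tendency it has to seize is present under both treatments and is accounted for by the paired comparison. The noncarriers only have to show what the drug does without the receptor, and they suit that purpose.

I would run it this way.

1. Let the mice recover and the receptor express, and accustom them to the tether and to being injected.
2. Randomize the order of drug and saline, balancing it across animals. Dose at the same time of day, with enough time between sessions for washout.
3. Fix the observation window in advance from the drug's duration of action, and record video-EEG for that same window in every session.
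4. Have someone unaware of treatment and genotype score the seizures against a written definition.
5. For each mouse, subtract its mean seizure rate on saline from its mean rate on drug. Treat the mouse as the unit of analysis.
6. Estimate the average difference in carriers, with a confidence interval, and compare it directly with the average difference in noncarriers.
7. Confirm by histology that the receptor is in the intended region in carriers and absent from noncarriers.

If the drug raises seizure rates equally in both genotypes, that points to an effect of the drug itself. If it raises them above saline in carriers, and by more than in noncarriers, conclude that acute silencing provokes seizures. Go ahead with the crossover and the noncarrier controls as you have planned them.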